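When you use a protease to reveal incompletely cleaved ENaC in native tissue, the response may not settle and the baseline may drift. In whole-cell recordings from microdissected mouse distal tubules, a current that responds to 20 µg/ml trypsin usually peaks within 3–5 minutes and then gradually declines. In the late connecting tubule and initial cortical collecting duct (CNT/CCD), the current also rises slowly without trypsin. Waiting for a plateau then underestimates activation, while a simple before-and-after ratio counts spontaneous run-up as a trypsin effect.

Proteases raise the current because they activate incompletely cleaved surface channels. One possible explanation for the decline is channel degradation during prolonged exposure; another is feedback inhibition as more sodium enters. The cause of the run-up is unknown. An early reading with time-matched controls makes sense whatever the causes.

First, record a few trypsin-treated and mock-treated cells from each segment and genotype for 10–15 minutes to see when any response peaks and whether controls drift. If the peak falls outside 3–5 minutes, shift the reading time below for all groups.

Keep 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions as a precaution against contamination. Wash out and reapply 4 µM amiloride throughout each recording, and calculate the amiloride-sensitive current, ΔI, for every cycle. Add trypsin at time zero, read at +3 minutes, and normalize to the cycle at −1 minute, so that R = ΔI(+3)/ΔI(−1). Run the same schedule with a mock solution exchange for each segment and genotype. Subtract the mean R of the matching mock cells from each treated cell's R. This correction assumes that drift adds equally to both. Plot both time courses together: clear activation is much faster than run-up.

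Responses are clearest in mice lacking the protease TMPRSS2. Not every tubule shows a peak. In wild-type mice, the CNT/CCD current rises only about 40%, which can be hard to distinguish from drift, and the late distal convoluted and early connecting tubule does not respond. Don't assume that the timing carries over to other trypsin doses, proteases or species.

A simple before-and-after difference in short-circuit current still works for distinguishing TMPRSS2-knockout from control mCCDcl1 monolayers with 20 µg/ml chymotrypsin. Likewise, if your pilot shows a sustained plateau and flat mock currents in every group you compare, use the ordinary plateau-to-baseline ratio. If the response peaks and falls, read at a fixed early time, and if mock currents drift, subtract their mean normalized value at that same time.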